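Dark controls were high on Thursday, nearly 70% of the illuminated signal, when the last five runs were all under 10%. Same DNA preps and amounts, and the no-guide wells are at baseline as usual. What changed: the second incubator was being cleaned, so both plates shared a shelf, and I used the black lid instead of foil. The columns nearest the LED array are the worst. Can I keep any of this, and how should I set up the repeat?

Your dark plate almost certainly caught light from the array. The shared shelf and the gradient both point that way, and a black lid leaves the sides and base exposed. Even dim light can activate a sensitive system over hours.

I wouldn't use Thursday's dark values or fold induction, even from the far columns. The illuminated wells can still support provisional comparisons between constructs if their raw signals match earlier runs and their light schedule was unchanged.

For the repeat, use the same DNA and return the dark plate to the second incubator. Wrap it in two layers of foil, including underneath, loosely enough for gas exchange. Cover it from transfection onward, and handle it under dim light that your photoreceptor doesn't absorb (red for a blue-light system). Keep the illumination settings and no-guide wells as before. If you must share again, put the wrapped plate in a vented, opaque box on another shelf and check its temperature, since LED arrays give off heat.

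To confirm the cause, add a spare plate with just the black lid in Thursday's position. If it reads high while the wrapped plate is back under 10%, you have your answer. If the wrapped plate is also high, look for light exposure during handling, then try a fresh vial of cells.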